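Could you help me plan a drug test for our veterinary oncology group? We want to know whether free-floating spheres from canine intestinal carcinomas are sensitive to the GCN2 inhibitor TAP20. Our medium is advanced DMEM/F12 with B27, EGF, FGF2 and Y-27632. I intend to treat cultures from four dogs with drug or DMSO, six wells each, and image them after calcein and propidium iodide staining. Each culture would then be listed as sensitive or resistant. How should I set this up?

The most useful change is to grow every culture both with and without Y-27632. In human patient-derived colon cancer spheres, TAP20 kills core cells without added starvation, and growth with this ROCK inhibitor abolishes that killing. Six wells could agree perfectly and all miss a response. The evidence covers few cultures and results differ between labs, so you need to check this in your canine spheres.

1. Seed 3,000 cells per well in 96-well ultra-low-attachment plates, in each medium, and allow three days for spheres to form. Leave the nutrients unchanged.
2. Give each set vehicle or 5 µM TAP20 for 72 hours. These conditions suit human spheres and are a starting point for yours.
3. Stain, examine the cores, and compare each drug arm with vehicle in the same medium.
4. Compare the vehicle arms for viability, growth and compaction. Withdrawal can stall growth, which can itself hide a response. If the cells need Y-27632 after dissociation, try washing it out before dosing, though that may not restore killing.
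5. If neither medium shows killing, confirm in monolayers that TAP20 blocks starvation-induced ATF4 in dog cells. Check TP53 too. Human colon cancer lines need it for this killing, although its predictive value in patient spheres isn't established. Include HCT116 or LoVo spheroids grown without Y-27632 as a responsive control.

Don't use glutamine restriction to settle a negative, because labs differ on whether GCN2 inhibition kills or protects starved cells.

If killing appears only without Y-27632, report both conditions and don't list the culture as resistant. If killing is similar in both, keep your medium. If neither shows killing and the controls work, report no killing at that dose and time. If the supplemented spheres show no killing and the others die or stall on vehicle, list that dog's culture as undetermined.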